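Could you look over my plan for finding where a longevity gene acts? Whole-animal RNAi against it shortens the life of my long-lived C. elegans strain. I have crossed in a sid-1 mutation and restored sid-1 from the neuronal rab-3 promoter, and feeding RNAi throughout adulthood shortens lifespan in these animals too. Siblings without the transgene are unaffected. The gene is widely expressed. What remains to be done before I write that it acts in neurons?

Find out where RNAi works once these worms are older. Transgenes driven by *rab-3* can turn on in the intestine around adult day 5, so the gut could be silenced for most of your assay. Your siblings cannot expose this, because they lack the transgene responsible.

1. Image a *rab-3* reporter on adult days 1, 5 and 10, using age-matched nontransgenic worms to judge gut autofluorescence.
2. Feed your actual strain RNAi against *elt-2* (intestine), *bli-3* (hypodermis) and *unc-112* (muscle), alongside RNAi-competent and unrescued animals.
3. Measure silencing of a fluorescent reporter inside and outside neurons in aged adults of those strains. Give this priority, since imaging can miss weak expression and developmental phenotypes can miss late expression.
4. Repeat the lifespan assay with intestine-only knockdown, using *nhx-2p::rde-1* rescue. Similar shortening means the gut could explain your result, although neurons may contribute. No shortening despite verified knockdown favors neurons.

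The evidence comes from few lines, and yours may differ. Until you have checked, write that the gene is needed in neurons, intestine or both.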